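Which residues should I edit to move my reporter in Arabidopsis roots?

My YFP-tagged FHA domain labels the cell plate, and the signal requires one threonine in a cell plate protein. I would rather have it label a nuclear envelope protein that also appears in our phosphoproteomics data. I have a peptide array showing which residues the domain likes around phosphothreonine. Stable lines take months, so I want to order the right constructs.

The usual move is to give the new protein the array's favorite motif, especially the +3 residue, and remove it from the old one. The flaw is that an array measures peptide preference, whereas your reporter meets whole proteins in unequal amounts. You could end up with labeled plates and dark envelopes anyway.

Spend your first constructs on finding what holds it at the plate. Run AlphaFold3 with each complete phosphorylated protein. Overall confidence may be similar, so inspect interfaces and predicted aligned errors for contacts outside the motif that only the plate protein makes. Build a substrate mutant, a reporter mutant, and the combination. Dimmer plates from either side support the contact, as long as phosphorylation and reporter abundance are steady and the YFP isn't clumping.

Alongside those, try FHA domains with different array preferences. If they all need the same plate protein, suspect that its site is the most available.

Grafting a second surface along with the motif is worth considering but unproven. This reasoning comes from sparse bacterial evidence, so pilot it before making many lines.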